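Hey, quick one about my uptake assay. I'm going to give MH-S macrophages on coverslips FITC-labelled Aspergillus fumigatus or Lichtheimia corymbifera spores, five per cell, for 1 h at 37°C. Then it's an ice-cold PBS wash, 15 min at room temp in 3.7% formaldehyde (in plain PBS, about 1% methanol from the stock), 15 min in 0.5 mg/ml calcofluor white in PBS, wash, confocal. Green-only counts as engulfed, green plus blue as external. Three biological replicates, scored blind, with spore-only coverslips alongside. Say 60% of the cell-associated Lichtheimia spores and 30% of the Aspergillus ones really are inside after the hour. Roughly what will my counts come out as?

Your scoring needs the macrophage membranes to keep calcofluor out, and you're fixing before you stain. Formaldehyde, even without detergent, tends to make membranes leaky to small dyes, though they may still exclude antibodies. Fifteen minutes at 0.5 mg/ml is a generous exposure, so modest leakage can turn engulfed spores blue. Blind scoring and spore-only coverslips won't reveal that. Instead, stain the live cells on ice, wash, and then fix, which should get you near 60% and 30%. As written, expect counts below those values by an unpredictable amount, possibly so low for both species that the twofold difference is obscured.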